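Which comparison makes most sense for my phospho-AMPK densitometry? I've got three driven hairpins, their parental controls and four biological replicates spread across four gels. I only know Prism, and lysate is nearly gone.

Compare each knockdown with a driven non-targeting hairpin, such as GFP RNAi, if you have one. In neurons, driving a hairpin may itself raise head phospho-AMPK two- to threefold, which parental controls can't reveal. Otherwise, compare with both parents, requiring a change in the same direction, and treat rises of that size as inconclusive, even if all three hairpins agree. Use the ratio of phospho-AMPK to total AMPK, treating gel as a block. If each gel holds one replicate of every genotype, you need no more lysate.

Take background-subtracted intensities from unsaturated exposures and log2 transform the ratios. In a Prism Column table, enter genotypes as columns and gels as rows. Run repeated measures one-way ANOVA, then Šídák's test on your preselected pairs. Matching by row absorbs gel differences, so don't set controls to 1, which erases their variance. If a lane is missing, use the mixed-effects option.

If genotypes were split unevenly across gels, divide each ratio by that of a reference sample shared between gels, then use ordinary ANOVA on the logs. Without a shared sample, compare only within gels. If you lack total AMPK, reprobe the membranes, or normalize to a loading control and report phospho-AMPK abundance, which could also reflect changed AMPK levels.

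Plot all four replicates and report fold changes with confidence intervals, since a nonsignificant result at this sample size can hide a modest effect. Keep the remaining lysate at minus 80°C in single-use aliquots for one gel covering any missing comparison. If you need the non-targeting control, rear it alongside fresh knockdown and parental crosses, matching vector and insertion site.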